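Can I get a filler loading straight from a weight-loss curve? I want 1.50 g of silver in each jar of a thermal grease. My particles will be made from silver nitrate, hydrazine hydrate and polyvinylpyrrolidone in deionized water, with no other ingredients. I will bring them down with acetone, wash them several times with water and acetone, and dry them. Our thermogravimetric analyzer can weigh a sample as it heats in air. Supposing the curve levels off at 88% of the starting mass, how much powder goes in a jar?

Best answer: Use 1.70 g. For your recipe, the residue is a sound measure of the silver.

That reading depends on silver being the only thing left in the pan. It fails for silver reduced with sodium borohydride, capped with polyvinylpyrrolidone and precipitated with acetone. Such powder keeps sodium borate through repeated water and acetone washes, and the salt survives heating and gets counted as metal. Your polymer and workup are the same, but your reducing agent is hydrazine. Nothing on your ingredient list contains boron, so borate cannot form and there is no reason to look for it.

Here is the whole procedure.

1. Dry the washed powder to constant mass and mix it well, so that a small sample represents the batch.

2. Run your heating program on a clean, empty alumina pan to record the baseline.

3. Load about 10 mg of powder and note the exact starting mass.

4. Heat in flowing air at 10 °C per minute to about 700 °C, and hold until the mass is steady. Air matters because the polymer can leave char under nitrogen.

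5. Subtract the baseline, then divide the final mass by the starting mass. Use the starting mass from before any moisture loss, since that is the condition in which you will weigh the filler. The curve you describe would give a silver fraction of 0.88.

6. Divide the silver you want by that fraction. Here, 1.50 g divided by 0.88 is 1.70 g of powder. The extra 0.20 g is essentially polymer and moisture, so include it when you total the mass of the formulation.

7. Keep the remaining powder tightly capped so that its moisture content stays the same from jar to jar.

If your plateau comes out at 88%, weigh 1.70 g into each jar and mix your grease.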